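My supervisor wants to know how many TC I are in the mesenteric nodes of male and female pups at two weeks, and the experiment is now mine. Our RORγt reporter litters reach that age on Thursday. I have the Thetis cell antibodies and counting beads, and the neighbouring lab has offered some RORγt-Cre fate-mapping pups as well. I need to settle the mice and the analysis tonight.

I cannot let RORγt decide which cells count. TC I barely express it, so insisting on reporter signal would cost me almost half. Borrowing the fate-mappers would not help much, since most of those missing cells escape that label too.

I will use our own pups and gate live CD45+ singlets that lack lineage markers and CXCR6, are high for MHCII and express NCAM1. That whole population, scaled for bead recovery and the portion stained, is my total. I will record its reporter-positive and reporter-negative shares afterwards for each animal.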